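Ordinary quantitative PCR gives the same product from a gene's message and from RNA copied off the opposite strand. That may be why a supposedly restricted ovalbumin transgene appears in several thymus cell types in one mouse line. A figure that pools several contributions can promise more of one than exists.

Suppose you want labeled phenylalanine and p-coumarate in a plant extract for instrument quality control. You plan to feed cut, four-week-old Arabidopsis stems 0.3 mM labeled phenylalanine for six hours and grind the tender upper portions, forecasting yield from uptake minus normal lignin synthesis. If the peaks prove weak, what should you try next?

Your forecast also pools contributions, and so inflates the one you want. Soluble label in the upper stem corresponds to the true message, and label held or used elsewhere to the other strand. You could waste instrument time seeking material that never reached your sample. Here, though, the contributions must be separated by position.

We advise harvesting the bottom 2 cm. Both labeled compounds are roughly 20 to 30 times scarcer above it, despite uniform native pools. The base probably intercepts phenylalanine for lignin, and feeding seems to push consumption beyond the normal rate. Rinse and pool about ten basal pieces, and run their extract beside an upper-stem extract before preparing the full batch.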